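In some Drosophila embryo extracts, Western blots rarely show Slit's C-terminal fragment (Slit-C), although they readily show full-length Slit and the N-terminal fragment (Slit-N). Reading the missing band as a lack of cleavage would miss processing that has occurred. Its absence does not establish degradation either.

**Where does this happen?**

Results differ between labs for unknown reasons, so check your own preparation. In some cleared detergent extracts of late embryos, Slit-C appears only occasionally, near 40 kDa. In other late-embryo extracts, it is readily seen near 80 kDa without special treatment. With cultured cells, examine the medium too: in at least one adipocyte progenitor culture, tagged SLIT3-C appears only there.

**What should I do by default?**

Probe your usual lysate with antibodies against both ends, for example anti-Slit-N at 1:50,000 and anti-Slit-C C555.6D at 1:100. Look for Slit-C near both 40 and 80 kDa. Slit-N shows that cleavage has occurred, but does not measure the fraction cleaved. Confirm an 80 kDa band using amontillado mutants, in which it nearly vanishes. If neither fragment appears, validate detection with a positive control.

**What if Slit-N is the only fragment I see?**

Blot a hot-SDS extract of the lysate's insoluble pellet, and the medium from embryos dissociated as described below. Concentrate the medium only with a cutoff well below 40 kDa. If Slit-C appears in either fraction, collect that fraction from now on. If both are blank, try collagenase.

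**How do I use collagenase?**

Dissociate about 75 embryos in 500 µL of M3 insect medium with six loose-pestle Dounce strokes. Pellet the cells and wash them in PBS. Treat them in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Spin at 4,000 × g for seven minutes and blot the supernatant beside a no-enzyme sample. In at least some preparations, this gives a clear band near 40 kDa that untreated samples lack, although the fraction recovered is unknown.

**Can I trust that band?**

One lab's interpretation is that digestion frees Slit-C bound tightly to the extracellular matrix, but collagenase or a contaminating protease could instead create the band from full-length Slit. Alongside your cells, incubate soluble full-length Slit with and without collagenase. If the enzyme generates the band there too, distrust the result. Otherwise, use the digest to detect Slit-C.

**What should I conclude if Slit-C never appears?**

Report it as undetected under your conditions. Use Slit-N to establish that cleavage occurs, and do not infer its extent from the missing band.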